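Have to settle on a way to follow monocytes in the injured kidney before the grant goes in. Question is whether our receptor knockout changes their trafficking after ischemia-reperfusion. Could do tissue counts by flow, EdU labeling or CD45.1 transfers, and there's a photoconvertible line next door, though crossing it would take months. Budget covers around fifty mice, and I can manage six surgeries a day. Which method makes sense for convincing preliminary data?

I'd use a competitive CD45.1 transfer, backed by a small set of flow counts. Putting knockout and wild-type monocytes into the same animal exposes them to the same injury, which cancels much of the surgical variability and tests whether the defect is intrinsic to the cells.

Isolate marrow monocytes by negative selection, mix the genotypes 1:1, and inject 1 to 2 million of each intravenously shortly after reperfusion. Ideally, use CD45.2 knockout and CD45.1/2 wild-type donors with CD45.1 recipients. If you lack heterozygotes, use CD45.2 donors of both genotypes with two tracking dyes, swapped between runs. Unilateral ischemia for about 25 minutes at 37°C gives good survival and an internal control kidney, though use the clamp time established locally if there is one.

Harvest at 24 hours and compare the knockout to wild-type ratio in each kidney with input, blood and spleen. A deficit specific to the injured kidney is your key figure. Inject fluorescent anti-CD45 intravenously three minutes before euthanasia, because even perfused kidneys retain intravascular monocytes that would pass for recruits. Donor events will be scarce, so enrich for leukocytes and acquire the whole sample.

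I'd allow six mice for a pilot including donors, eight recipients and about twelve donors for the main transfer, and 24 for endogenous counts (six per genotype at days 1 and 3). That is about six surgery days, with genotypes balanced within each. Count blood and marrow monocytes too, since transfer bypasses any defect in marrow release.

If the pilot recovers too few cells, fall back on an EdU pulse the day before surgery, normalizing kidney labeling to blood. It needs no donors, but can't show that the effect is cell intrinsic. Counts alone are weaker still, as they mix entry with proliferation and death. Photoconversion is best for asking whether cells leave the kidney, so I'd propose it as a later aim, with a letter from next door.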